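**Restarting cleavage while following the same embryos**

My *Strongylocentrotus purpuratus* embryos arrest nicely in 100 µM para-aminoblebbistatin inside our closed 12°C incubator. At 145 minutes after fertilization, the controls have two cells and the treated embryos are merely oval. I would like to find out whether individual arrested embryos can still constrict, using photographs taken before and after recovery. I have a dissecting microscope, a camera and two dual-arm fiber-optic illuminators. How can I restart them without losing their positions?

**Best answer**

Most people would reach for several washes in fresh seawater, but washing scatters the embryos and can hide the start of constriction. Use your illuminators. Even though para-aminoblebbistatin is known as photostable, 5–7 minutes of intense white light can lift the arrest with the drug still in the dish. This also means that leisurely focusing under bright lamps can spoil your starting photograph.

1. Prepare the 100 µM solution by adding stock to rapidly vortexing calcium-free seawater. Do not halve the dose to ease recovery, since 50 µM already permits substantial furrowing.
2. Add embryos roughly 60 minutes before cleavage and leave them in the dark incubator. Track development in a separate solvent control.
3. Inspect only disposable 200–300 µL samples, briefly and with dim transmitted light. Oval shapes, shallow waists and eventually two nuclei are normal. Nuclear cycles continue slowly, so you cannot wait indefinitely.
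4. After controls divide, settle a small sample and photograph it dimly. Aim for 140–160 minutes after fertilization.
5. Point all four arms at the sample and run both sources at maximum for 5–7 minutes, monitoring the water temperature.
6. Photograph the same field again, recording furrowing and finished division separately. Expect constriction to begin promptly, probably because myosin, actin, septin and anillin are already gathered at the equator.
7. Compare with treated siblings left dark at the same temperature. If you stain, fix those siblings under dim light. They should show broad bands of myosin clusters, while released furrows should show concentrated actin and myosin.

Run a few exposure times first to find safe viewing and reliable release conditions for your lamp distance and volume. The evidence is qualitative, so do not count on any particular fraction dividing. The threshold and active wavelengths are unknown, and although drug inactivation is the likely explanation, warming may contribute.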